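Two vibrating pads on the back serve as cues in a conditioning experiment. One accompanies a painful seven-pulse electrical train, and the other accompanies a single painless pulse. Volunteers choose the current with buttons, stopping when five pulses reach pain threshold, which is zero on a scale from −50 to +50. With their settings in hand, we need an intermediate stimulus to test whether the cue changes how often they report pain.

Write test rating = calibration target − relief from fewer pulses + shift at test. Imposed, unpredictable trains probably hurt more, and the shift can outweigh both reductions. Even three pulses, calibrated with five to −5, may hurt roughly three times in four. Recalibrating repeats the self-controlled conditions, so the shift survives, and ratings can rise alongside currents.

Start with those reduced settings, pilot computer-delivered tests among conditioning trials, and seek 50% above zero, averaged across cues. If that is exceeded, try two pulses or −10. Both are untested, so pilot again, confirming that seven pulses still hurt.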